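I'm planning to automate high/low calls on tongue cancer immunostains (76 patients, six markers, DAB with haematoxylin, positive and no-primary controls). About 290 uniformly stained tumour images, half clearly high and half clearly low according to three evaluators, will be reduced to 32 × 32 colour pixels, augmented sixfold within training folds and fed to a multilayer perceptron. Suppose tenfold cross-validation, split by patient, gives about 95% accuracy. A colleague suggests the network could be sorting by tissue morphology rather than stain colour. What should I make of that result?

If I imagine this classifier turning out to be wrong despite good controls, I have to look at what it learned, since the staining controls say nothing about that. Could it be morphology? At 32 × 32 pixels, nuclear detail and most fine texture are averaged away, while the balance of brown and blue survives very well. A multilayer perceptron also has no built-in ability to recognise a shape wherever it appears, and about 290 originals offer little chance to learn one. To explain 95% accuracy, coarse architecture would have to track the labels almost perfectly across patients and six markers. Cell density might contribute slightly, but colour is a far easier signal, and it is what the evaluators were judging.

Next I wonder whether it could be recognising images or patients it has already seen. That would inflate accuracy considerably, but the split is by patient and augmentation stays inside the training folds, so those routes are closed.

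What remains is the selection of images. Uniform, clearly high or clearly low fields make an easy task, which mean DAB intensity alone might solve about as well. That makes 95% believable, although it leaves performance on patchy or borderline tumours unmeasured.

I would take the result at face value: the network most likely separates clear high from clear low staining by colour, at about 95% accuracy in new patients prepared and selected the same way. Morphology is an unlikely explanation. To show your colleague, I would shuffle the pixel positions within each image and retrain, which destroys structure while keeping colour, and I would expect accuracy to change little. Greyscale conversion would be less informative, because strong DAB is also darker. I would report the figure as applying to clear-cut, uniformly stained fields.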